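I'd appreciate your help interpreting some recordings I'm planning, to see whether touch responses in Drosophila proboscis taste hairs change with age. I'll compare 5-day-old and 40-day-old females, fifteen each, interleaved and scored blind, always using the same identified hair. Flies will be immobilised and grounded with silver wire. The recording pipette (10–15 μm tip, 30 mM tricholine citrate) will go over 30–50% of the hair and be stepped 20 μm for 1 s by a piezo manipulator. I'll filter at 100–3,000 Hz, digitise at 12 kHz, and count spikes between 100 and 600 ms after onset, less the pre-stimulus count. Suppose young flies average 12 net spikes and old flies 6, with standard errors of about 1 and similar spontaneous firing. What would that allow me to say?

If this comparison misled me despite interleaving and blinding, I would look for something that changes with age between the piezo and the counted spike.

I would first consider the actual bend. The pipette is wider than the hair, so some of the 20 μm step may be spent taking up slack, and insertion depth changes the lever arm. That adds scatter, but halving the mean would require substantially different placement in old flies. With the same identified hair, which does not grow in adulthood, that seems unlikely.

Next I wonder whether I am counting the right spikes. Tricholine citrate suppresses the water neuron and there is no added tastant, so movement-locked spikes should be mainly mechanosensory. Smaller spikes in old flies could slip below threshold, and similar spontaneous firing would not entirely exclude that. But I would have to miss half of them, which should be apparent as amplitudes crowding the noise in the saved traces.

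Finally, my window omits the first 100 ms. That avoids movement artefacts, but faster adaptation could lower the count while leaving the initial burst intact. This limits the mechanism I can claim without undoing the difference.

I would say that this hair's touch-evoked response, measured 100–600 ms into a 20 μm step, is about 50% lower in 40-day-old than in 5-day-old females. The six-spike difference has a standard error of about 1.4, so it is convincing. I could not yet attribute it to transduction, adaptation or hair mechanics, or extend it to feeding behaviour.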